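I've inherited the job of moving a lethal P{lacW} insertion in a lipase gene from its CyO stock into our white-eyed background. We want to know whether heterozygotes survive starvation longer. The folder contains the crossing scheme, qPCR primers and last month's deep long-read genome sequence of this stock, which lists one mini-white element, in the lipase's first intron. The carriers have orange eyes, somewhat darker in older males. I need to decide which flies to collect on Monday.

Can I trust pigment to follow this allele? It fails when a balanced chromosome carries two marked elements that recombine apart in females. A dark one can then draw selection away from a pale intended one, and both can be homozygous lethal. That is the trouble with jeb[k05644], whose correct derivative is orange. With an uncharacterised stock I would raise each shade separately and choose by junction PCR, particularly as a wrong line can have altered target expression too.

But this very stock was sequenced last month, and it has one element, in the right place. There is no second marker to separate from it. Darker eyes in older males fit the ordinary effects of age and sex on mini-white, so parallel lines would gain me nothing.

On Monday I'll collect pigmented virgins and cross them to recipient males. I'll drop CyO in the next generation and continue through pigmented daughters for eight rounds in all. Then I'll compare lipase mRNA and starvation survival with those of white-eyed siblings of the same age and sex.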